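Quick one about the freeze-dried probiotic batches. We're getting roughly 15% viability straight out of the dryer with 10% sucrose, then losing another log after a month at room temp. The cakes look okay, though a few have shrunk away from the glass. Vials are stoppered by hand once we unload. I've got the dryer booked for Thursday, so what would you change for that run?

My best bet is damp cakes, from incomplete drying and moisture uptake while stoppering. Stopper inside the dryer under vacuum or nitrogen if possible. Otherwise, backfill with dry nitrogen, close immediately with dried stoppers and crimp.

Slight shrinkage is common, but sucrose collapses near −32°C, so keep the product below −35°C (try shelves at −30°C and 0.08 mbar) until the ice is gone. Then ramp slowly to 25°C and hold for 6 to 10 hours.

For initial survival, use early stationary phase cells and compare your sucrose with 10% trehalose plus 5% skim milk. Count before freezing, after a freeze-thaw and after drying to locate the loss.

Aim for water activity below 0.2, and store half at 4°C. If dry cakes still fade at room temperature, suspect oxygen and refrigerate.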